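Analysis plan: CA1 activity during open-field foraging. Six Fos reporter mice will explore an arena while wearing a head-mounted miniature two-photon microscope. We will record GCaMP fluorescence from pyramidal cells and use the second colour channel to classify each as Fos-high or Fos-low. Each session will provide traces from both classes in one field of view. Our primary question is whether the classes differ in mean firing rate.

We will measure fluorescence per spike in each class before comparing rates. In slices, Fos-induced CA1 pyramidal cells produce smaller calcium transients for the same spikes, although their decay times and intrinsic electrophysiology resemble their neighbours'. Common inference settings would therefore probably undercount Fos-high spikes. This evidence is limited, and no transferable correction exists.

Using our indicator and expression method, we will image neighbouring induced and non-induced cells in current clamp while triggering known spike counts, including bursts. We define g as integrated ΔF/F per spike in Fos-high cells divided by that in Fos-low cells. If responses are roughly linear, the firing ratio will be the high-to-low ratio of integrated ΔF/F per second divided by g, with uncertainty propagated across mice. If g depends on spike count, we will give a range.

Should calibration fail, we will read equal signals as suggesting more firing, or a different pattern, in Fos-high cells. We will treat a larger Fos-high signal as a probable understatement and a smaller one as ambiguous.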